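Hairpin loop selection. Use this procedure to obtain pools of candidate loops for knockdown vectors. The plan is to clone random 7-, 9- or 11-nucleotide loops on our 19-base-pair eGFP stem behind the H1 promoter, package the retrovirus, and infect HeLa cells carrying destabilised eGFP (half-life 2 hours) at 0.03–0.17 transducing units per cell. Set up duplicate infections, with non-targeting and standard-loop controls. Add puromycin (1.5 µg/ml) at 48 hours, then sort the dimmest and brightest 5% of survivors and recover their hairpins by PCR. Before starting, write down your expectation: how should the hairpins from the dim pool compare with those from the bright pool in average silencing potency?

I picture a HeLa cell receiving one of these viruses. At these doses, roughly 92–99% of transduced cells carry a single provirus, so its fluorescence will usually reflect one hairpin. Over the first day or two, the vector integrates, H1 transcription begins, and the loop influences how well the hairpin is exported and processed. With a two-hour half-life, existing eGFP clears quickly, and fluorescence follows the remaining message.

Then puromycin arrives. Could blocked translation make the cell dim regardless of its hairpin? An uninfected cell will indeed lose this short-lived reporter within hours, but it then dies over the next few days. Even if it lingers into the dim gate, it has no hairpin to contribute to the PCR. An infected cell has had 48 hours to establish resistance and keeps translating. To erase the comparison, residual inhibition in healthy survivors would have to swamp the differences in silencing, which is unlikely and would show in the non-targeting control.

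Next, the cell is detached and waits for the sorter. An hour or two is long enough for its reporter level to drift, but chilling slows both synthesis and degradation, and the loaded silencing complexes persist. The wait should not systematically favour weak loops.

I also consider where its provirus landed. Integration site and ordinary reporter variation will put some middling hairpins in either tail, and damaged hairpins will collect among the bright cells. That blurs the ranking of individual loops, but integration is essentially independent of loop sequence, and damaged hairpins really are weaker silencers.

I expect hairpins from the dim pool to be more potent on average than those from the bright pool, with some overlap. Sorting live cells once selection is complete should give a useful dim pool of candidates to sequence and retest against the standard loop.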